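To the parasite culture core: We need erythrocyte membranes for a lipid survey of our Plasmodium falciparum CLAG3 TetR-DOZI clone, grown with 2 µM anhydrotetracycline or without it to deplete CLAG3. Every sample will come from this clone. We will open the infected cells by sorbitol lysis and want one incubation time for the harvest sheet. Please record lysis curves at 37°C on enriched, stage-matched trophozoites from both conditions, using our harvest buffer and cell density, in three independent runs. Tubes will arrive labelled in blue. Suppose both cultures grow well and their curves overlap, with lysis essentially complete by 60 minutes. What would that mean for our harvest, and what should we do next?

Sorbitol enters infected erythrocytes through the parasite-induced anion channel, and CLAG3 contributes to that channel, so I might have expected depletion to slow lysis. A shared incubation could then open different fractions of the two cultures and bias the lipid comparison. Overlapping curves that reach completion would directly answer that worry.

I wonder whether the overlap could mean that depletion was weak. It could, although other CLAG proteins or a little remaining CLAG3 might also sustain sorbitol entry. The curves cannot distinguish these explanations, and I would not use them to claim anything about CLAG3 function or knockdown efficiency. But the harvest time depends on how quickly these cultures open, and that is what is being measured, whatever the mechanism.

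Could the curve hide a population that behaves differently? Rings and uninfected cells resist sorbitol, but these are enriched, stage-matched trophozoites, and essentially complete lysis leaves little room for a resistant fraction. Good growth in both conditions makes it unlikely that the agreement comes from dying, leaky cells. Three independent runs cover ordinary preparation differences.

Then I ask whether the timing transfers to the real harvest. The buffer and density are the harvest's own, the temperature is specified, and every sample comes from this clone, so I am not extrapolating to another parasite background. Lipids might change during an hour at 37°C, but matching curves mean both groups spend the same time lysed, giving me no reason to expect the timing to create a difference. The blue labels have no bearing on it.

I would take the result to mean that one incubation serves both conditions, and I am confident of that for this clone and buffer. Write 60 minutes at 37°C on the harvest sheet, with or without anhydrotetracycline, and go ahead with the membrane harvest as planned.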